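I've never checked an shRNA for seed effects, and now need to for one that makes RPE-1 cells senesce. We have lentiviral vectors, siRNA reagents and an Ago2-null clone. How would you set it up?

I'd build the test around a C911 version of your hairpin. Replace guide bases 9 to 11 with their complements and adjust the passenger strand to preserve pairing. This retains the seed, bases 2 to 8, while largely abolishing cleavage of the intended target.

In the same lentiviral backbone, compare the original, C911, a seed mutant, a nontargeting control and two independent hairpins against your gene. Infect at an MOI of about 0.3, with three independent transductions. Check your marker first, because hTERT RPE-1 cells are hygromycin resistant and often tolerate puromycin, making sorting or blasticidin easier.

Measure target RNA and protein around day four. At days seven to ten, score cell number, a 24-hour EdU label, senescence-associated beta-galactosidase, and p21 or lamin B1. Keep the cultures subconfluent, since crowding gives false positives, and include etoposide-treated cells as a positive control.

If C911 still causes senescence without lowering the target, and the independent hairpins knock down without senescence, you have a strong case for a seed effect. If C911 is harmless and the independent hairpins reproduce the phenotype, it is probably on target. Confirm that by introducing a resistant cDNA before the hairpin, since established senescence rarely reverses. The seed mutant alone cannot decide this, as it usually loses both activities.

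Your siRNA reagents offer a quicker first pass. Transfect the matching duplex, its C911 version and an unrelated duplex carrying the same seed at 1 to 10 nM, repeating after three days. Hairpin processing can shift the guide's start by a base or two, changing the seed, so a negative siRNA result doesn't clear the shRNA. Small RNA sequencing will identify the actual guide if they disagree.

I'd keep the Ago2-null clone as supporting evidence. Senescence there fits seed repression through the other Argonautes, provided the target stays expressed, but could also be unrelated to RNAi. Don't rely on an siRNA control to distinguish these, since Ago2 loss can abolish a transfected duplex's seed effect while expressed hairpins stay active. This may not hold in RPE-1, so check two known seed-acting shRNAs in your backbone against the nontargeting control, in both parental and null cells. Persistent senescence argues against RNAi only if those shRNAs stop working in the clone. Loss of senescence doesn't rule out a seed effect either, because Ago2 also contributes to seed repression and clones differ.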